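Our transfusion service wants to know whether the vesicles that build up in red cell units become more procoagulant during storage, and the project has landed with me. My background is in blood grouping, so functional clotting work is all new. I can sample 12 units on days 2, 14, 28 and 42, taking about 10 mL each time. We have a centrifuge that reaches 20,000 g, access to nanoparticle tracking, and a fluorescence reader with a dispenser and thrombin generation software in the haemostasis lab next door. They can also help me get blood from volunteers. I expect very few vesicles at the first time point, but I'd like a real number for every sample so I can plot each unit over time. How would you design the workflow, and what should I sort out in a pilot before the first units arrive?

I'd measure thrombin generation in vesicle-depleted plasma with a small, fixed tissue factor trigger. Red cell vesicles mainly provide a phospholipid surface, so without a trigger your early samples may give erratic or flat curves.

1. Mix each unit and sample aseptically. Spin twice at 2,500 g for 15 minutes, saving some supernatant for haemolysis measurements. Expect roughly 3 to 4 mL.

2. Pellet a fixed volume at 20,000 g for 30 minutes, wash once in filtered HEPES saline to remove free haemoglobin, which interferes with fluorescence, and resuspend in a tenth of that volume. Freeze single-use aliquots at −80°C and count one by nanoparticle tracking.

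3. Pool plasma from about ten volunteers, using low-contact-activation citrate tubes, such as Sarstedt Monovette, to limit background and discarding the first tube. Double spin as above, deplete at 20,000 g and freeze enough for everything, about 60 mL.

4. Combine 70 µL plasma, 10 µL vesicles and 20 µL tissue factor reagent with minimal phospholipid (1 pM final). Warm for 10 minutes at 37°C, dispense 20 µL calcium and substrate, and read for 60 minutes. Run triplicates, calibrators, a triggered blank and a reference vesicle aliquot, keeping each unit's four time points on one plate.

Use peak thrombin as your main result. Equal volumes show whether activity per mL rises, while equal particle numbers show whether the vesicles themselves become more procoagulant, so run both where yield allows.

For the pilot, get one fresh and one outdated unit. Compare 0.5 and 1 pM tissue factor across vesicle dilutions, choosing conditions where day 2 clears the blank and day 42 doesn't plateau. Check wash recovery, freezing effects and repeatability over three days, aiming for CVs below 15%. Red pellets may need their own calibrator wells. If triggered blanks are erratic, collect plasma into corn trypsin inhibitor.

To ask whether the vesicles can start clotting themselves, omit tissue factor, phospholipid and corn trypsin inhibitor, and block the plasma's tissue factor pathway inhibitor, which damps weak triggers. Preincubate plasma with inhibitory antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. This may not rescue sparse red cell vesicles, so check that day 2 curves finish within 90 minutes and treated blanks stay flat.

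If day 2 remains indistinguishable from the blank, concentrate further or use a prothrombinase assay, which is more sensitive to small amounts of phospholipid.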